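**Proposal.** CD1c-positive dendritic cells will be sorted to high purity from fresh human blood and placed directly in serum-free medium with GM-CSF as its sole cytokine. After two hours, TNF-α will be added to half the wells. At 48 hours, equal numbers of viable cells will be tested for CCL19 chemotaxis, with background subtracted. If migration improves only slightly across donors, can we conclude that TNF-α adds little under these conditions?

**Review.** Unequal survival could distort the comparison, but loading by viable count covers that.

Adding a stimulus to an existing culture raises another question, because an ingredient left from earlier can mute the response. Monocyte-derived dendritic cells have this problem. The IL-4 used to make them restrains TNF-α-induced CCR7 and migration, and must be washed away before maturation in GM-CSF and TNF-α.

Such carryover needs a source, though. Your cells arrive already differentiated and are never given IL-4 or its relative IL-13. Add the TNF-α as proposed. A consistently small gain would support your conclusion for this cell type, dose and time point.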